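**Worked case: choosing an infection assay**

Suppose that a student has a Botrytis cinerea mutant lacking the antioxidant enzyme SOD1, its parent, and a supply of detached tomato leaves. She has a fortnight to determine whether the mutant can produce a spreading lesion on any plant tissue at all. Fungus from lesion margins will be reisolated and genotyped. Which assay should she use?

Contamination by the parent is the usual concern, but genotyping covers it.

A protective function is again being examined in potentially easy conditions, where its importance gets understated. Well-fed hamsters similarly delay hibernation, concealing how readily they enter it when food is short. Detached tomato does mask Botrytis detoxification defects seen on other hosts, possibly through a milder oxidative burst.

But she is asking whether infection is possible at all, and one verified lesion proves that, however lenient the leaf. She should use the detached tomato. She can apply 20 µL droplets at 100,000 conidia/mL, include the parent, and look for spread beyond the droplet at 48–60 hours. A lesion containing only the mutant answers her question.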